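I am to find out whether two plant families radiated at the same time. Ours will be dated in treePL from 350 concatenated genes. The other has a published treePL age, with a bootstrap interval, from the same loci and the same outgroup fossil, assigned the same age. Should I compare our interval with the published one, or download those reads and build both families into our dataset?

Most people would first worry about mismatched calibrations, but the fossil and its age are identical. What bothers me is that each interval would be computed within one workflow, while the comparison runs between workflows. Whatever a batch has in common adds nothing to its error bars, yet can displace the whole batch. Vaccine researchers meet this when rabbit cohorts given an identical vaccine make antibodies of different potency, for unknown reasons, so that an archived comparator can create or hide a difference.

The published age is my archived comparator, with its own assembler, aligner and sample filter built in. Two narrow intervals could miss each other for those reasons alone, and I would announce separate radiations. They could just as misleadingly coincide.

I will download the reads. Processing by itself can change a treePL age by half or more while fossil and backbone stay the same. Even a shared pipeline might affect the families unequally, so I will reproduce the published one and run an alternative, making sure that one is codon-aware. I will filter each at three completeness levels, starting with 15%, 50% and 80%, then redo branch lengths, smoothing and bootstrap dates. I will compare the families within each version and report the range of both ages and of their difference.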